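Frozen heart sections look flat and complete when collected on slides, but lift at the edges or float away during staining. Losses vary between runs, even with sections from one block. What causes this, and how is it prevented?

This is an adhesion failure, and when it varies within one block, the likeliest cause is inconsistent drying before staining. I would work through these in order.

1. Dry the sections thoroughly, because water trapped underneath prevents bonding. Allow 30 to 60 minutes at room temperature, ideally under a fan. Fixed, sucrose-protected tissue sticks less well and benefits from two hours to overnight, if your target tolerates it. Let frozen slides warm up in their closed box to avoid condensation.

2. Use fresh, positively charged slides, such as Superfrost Plus. Old or damp boxes can lose their grip. Collect onto a room temperature slide so that the section melts down evenly.

3. Fix the dried sections before washing. Ten minutes in 4% PFA suits most stains, while cold acetone for ten minutes, followed by drying again, suits antigens sensitive to aldehydes.

4. Wash gently. Lower slides into jars, keep running water off the tissue and reduce rocking and detergent.

5. Soften any harsh steps. Boiling or alkaline antigen retrieval and hot Bouin's are common offenders. Skip retrieval if you can, or try citrate at pH 6 and 70 to 80 °C for 30 minutes. Bouin's can be used overnight at room temperature.

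To find your cause in one run, put serial sections on your current slides and on a newly opened batch, dry half of each as usual and half for two hours, then stain them together. Look after every step. Loss in the first wash points to drying or the slides, whereas loss at one later step points to that treatment.

If they still lift, move to chrome alum gelatin slides for routine stains, or Superfrost Plus Gold for immunostaining, and keep sections around 7 to 10 µm, since thicker ones peel more readily. Time the drying from the last section you cut, as the final slides of a session often get far less than the first.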